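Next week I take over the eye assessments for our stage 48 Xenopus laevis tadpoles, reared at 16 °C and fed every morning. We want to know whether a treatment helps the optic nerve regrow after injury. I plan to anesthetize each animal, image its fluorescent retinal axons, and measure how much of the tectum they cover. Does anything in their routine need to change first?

Vision work at this stage makes me think about meals. When the readout is following a rotating pattern, well-fed tadpoles often swim too little to have their direction scored, and a 24-hour fast beforehand works. When it is learning to avoid a color, hungry ones fail, so they get food before and during the session. Both rules come from day-to-day experience, with their causes still open.

Both also concern what an awake tadpole does. Mine will be anesthetized, and my measurement is the area covered by labeled axons. An animal that would have rested on the bottom all morning will give me that number just as well as one that would have circled the dish. Whatever lies behind the poor swimming, it gives me no reason to withhold food here.

I'll keep the usual morning feed for treated and control animals, match them by stage, use the same microscope settings for both, and image as planned.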